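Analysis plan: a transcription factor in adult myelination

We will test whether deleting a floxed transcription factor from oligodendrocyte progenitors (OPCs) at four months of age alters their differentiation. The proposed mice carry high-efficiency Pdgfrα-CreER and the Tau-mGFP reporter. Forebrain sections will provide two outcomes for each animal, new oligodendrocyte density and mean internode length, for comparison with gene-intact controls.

The proposed driver and reporter together label too widely for cells to be counted, despite the driver's reported specificity with Rosa26-YFP. This unexplained problem is known from one adult C57BL/6 colony. We will therefore trace with the separate, less efficient Pdgfrα-CreERT2 line from 2008.

Cohort breeding will await a pilot stained for GFP and PDGFRα at day 7 and the endpoint. It must show resolvable lineage cells, with nearly blank vehicle-treated littermates of the same genotype.

Cells will be classified by PDGFRα and morphology, and fates compared only if labeled OPC fractions match between genotypes. Deletion will be measured independently of GFP, because this line leaves the gene intact in many OPCs and can dilute an effect.

A second cohort will carry the efficient driver without Tau-mGFP. It will drink 0.2 mg/mL EdU for 24 days, beginning seven days after tamoxifen starts. After verifying near-complete OPC labeling, we will compare EdU-positive, CC1-positive densities.

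Internode length will be reported under partial deletion. We will report no effect on production only if the second cohort agrees.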